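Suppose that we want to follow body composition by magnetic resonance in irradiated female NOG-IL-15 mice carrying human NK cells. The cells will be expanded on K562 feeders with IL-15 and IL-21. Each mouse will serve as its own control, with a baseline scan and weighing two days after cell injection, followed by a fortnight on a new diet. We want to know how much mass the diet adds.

Measured gain equals final mass minus baseline mass, so anything that temporarily lowers the baseline inflates the gain. NK cells injected directly from stimulating culture do just that, causing donor-dependent weight loss at 24–48 hours. Recovery would then be credited to the diet.

A wash followed by 2–4 days without any cytokines before injection prevents the dip and preserves engraftment. Since this outcome varies among laboratories, confirm it by comparing weights and blood engraftment after injecting rested and unrested portions of one culture. Barring a failure there, take your baselines from mice given rested cells.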